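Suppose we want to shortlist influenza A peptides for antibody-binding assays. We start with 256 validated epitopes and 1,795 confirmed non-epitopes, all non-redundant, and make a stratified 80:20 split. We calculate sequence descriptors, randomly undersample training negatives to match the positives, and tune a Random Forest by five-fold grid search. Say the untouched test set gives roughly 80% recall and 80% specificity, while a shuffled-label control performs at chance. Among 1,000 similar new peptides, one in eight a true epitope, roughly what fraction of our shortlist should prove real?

I'll begin by counting. Among 1,000 peptides I expect 125 epitopes and 875 non-epitopes. At 80% recall I pick up 100 of the epitopes, and at 80% specificity I also pick up 175 of the others. What I need to know is whether those two rates carry over.

My first concern is that the forest learned from a balanced set, whereas the new peptides are mostly negative. That imbalance doesn't cancel, and it makes the forest's scores overstate the probability of being an epitope. But I measured recall and specificity on untouched data, and my count already uses the real prevalence. The test set's own prevalence is also about one in eight. As long as I keep the same threshold, no further correction is needed.

I also wonder whether positives and negatives differ in something besides antibody binding, such as length, source protein or shared overlapping sequence. A random split would preserve such a shortcut, and shuffling the labels wouldn't expose it. It would matter if the shortcut disappeared in the new peptides, since a fall in specificity to 70% would reduce my hit rate to about 28%. Here, though, the sequences are non-redundant, the negatives are confirmed and the new peptides are stated to be similar, so I have no particular reason to expect that fall.

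Finally, my test set holds only about 51 positives and 359 negatives. That leaves roughly 11 percentage points of uncertainty either way on recall and 4 on specificity, enough to move the answer by several points but not to change its character.

I would expect a shortlist of about 275 peptides containing about 100 true epitopes, so roughly 36% should prove real, with a rough range of 30 to 43%. That is nearly a threefold enrichment, and I would budget for almost three peptides assayed per confirmed hit.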